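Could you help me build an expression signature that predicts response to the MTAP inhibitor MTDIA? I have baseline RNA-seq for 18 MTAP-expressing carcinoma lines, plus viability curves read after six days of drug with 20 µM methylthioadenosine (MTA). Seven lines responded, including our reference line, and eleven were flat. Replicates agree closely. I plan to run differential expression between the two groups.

Curves like these reflect both whether a line responds and how soon. The drug is thought to act partly through MTA buildup, which some cells may initially buffer by making more MTAP. A line that is flat at six days can have a nanomolar IC50 by day 12, however well your reference behaved. Your signature could therefore end up predicting speed of response.

Settle the labels first:

1. Treat the panel for at least 12 days, crossing a wide MTDIA series from about 1 nM with 0, 10 and 20 µM MTA. Include MTA-only controls.
2. Renew medium and both compounds every 48 hours. Count and replate every four days so that controls keep growing.
3. Correct for discarded cells and divide by the matching MTA-only count. The dose giving 0.5 is the IC50.
4. Continue wherever that value is still falling.

Then run differential expression, admitting to the nonresponder group only lines that stayed flat throughout. The 12-day figure rests on a few prostate lines, so check that your own IC50s level off.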